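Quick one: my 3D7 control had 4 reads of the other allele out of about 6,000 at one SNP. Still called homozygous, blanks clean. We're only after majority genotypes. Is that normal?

Yes, that's normal. Four reads in 6,000 is about 0.07%, well within the background expected from PCR and sequencing error or a little index misassignment. With a homozygous call and clean blanks, there's nothing to repeat, and it can't affect majority genotypes.

Carry on, and note the figure as a baseline for that control. I'd only look again if it climbed to around 1% or more, especially at several SNPs at once.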